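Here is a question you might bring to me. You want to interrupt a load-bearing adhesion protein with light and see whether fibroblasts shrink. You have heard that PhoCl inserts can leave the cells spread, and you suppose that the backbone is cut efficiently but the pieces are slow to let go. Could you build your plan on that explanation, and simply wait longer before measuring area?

You could not rely on it, because the cause is unknown. Slow release is possible, but too little cleavage would explain the failure as well, and waiting would not cure that.

What we do know is that PhoCl and PhoCl2c, at a site in talin, fail to collapse fibroblasts after minutes of intense 405 nm light. AsLOV2-Zdk2 collapses many in tens of seconds with blue pulses hundreds of times weaker. Wavelength, exposure and construct design all differ, so this is no matched comparison, but it does give you a working tool.

Begin by dividing your protein where it tolerates an insertion. In talin-1, that can be after residue 447. Attach mCherry and then AsLOV2(V416L) to the end of the first fragment, and put Zdk2 and then YPet ahead of the second. V416L collapses more cells than wild type, probably because it rebinds more slowly between pulses, though earlier failure under load may contribute. To study recovery, start with wild type, which allows partly lit cells to recover in around half an hour.

Next, show in null cells that the two chains restore function in darkness and that each alone fails. Outside talin-1 and desmoplakin II, check both dark holding and light release before trusting the pair.

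Take your images at 514 and 561 nm, because 488 nm favors unbinding. Stimulate a region repeatedly at 458 nm, starting from about 3.2 mW/cm² and four scan iterations. Do exactly the same to a light-insensitive control carrying C450A, L514K, G528A, L531E and N538E together, and use less light if it responds.

Finally, compare both colors and cell area with baseline and unlit regions. Separation signals release, but overlap cannot rule it out. When little happens and the colors stay together, try more frequent pulses first, keeping that control quiet.

So build your plan on V416L, and call no linkage dispensable until you have confirmed release and pulled on it.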